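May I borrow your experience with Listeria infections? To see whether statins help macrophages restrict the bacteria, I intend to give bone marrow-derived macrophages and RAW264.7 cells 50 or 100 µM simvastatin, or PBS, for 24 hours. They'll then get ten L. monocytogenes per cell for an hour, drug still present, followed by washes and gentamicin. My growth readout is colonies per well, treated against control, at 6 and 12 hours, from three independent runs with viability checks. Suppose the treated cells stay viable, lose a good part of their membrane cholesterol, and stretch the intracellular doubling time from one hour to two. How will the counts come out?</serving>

The treated wells should give fewer colonies at both times. Five hours of growth is five doublings against two and a half, so roughly sixfold fewer at 6 hours. By 12 hours the gap could reach roughly 45-fold, though at ten bacteria per cell I'd expect less, as controls plateau and dying cells admit gentamicin. Could cholesterol loss also reduce uptake? It could, but that pushes the same way, and halving entry would only turn sixfold into twelvefold. So the direction holds. To say how much of the gap is slower growth, plate a set about 30 minutes after adding gentamicin and divide each group's later counts by its own baseline.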